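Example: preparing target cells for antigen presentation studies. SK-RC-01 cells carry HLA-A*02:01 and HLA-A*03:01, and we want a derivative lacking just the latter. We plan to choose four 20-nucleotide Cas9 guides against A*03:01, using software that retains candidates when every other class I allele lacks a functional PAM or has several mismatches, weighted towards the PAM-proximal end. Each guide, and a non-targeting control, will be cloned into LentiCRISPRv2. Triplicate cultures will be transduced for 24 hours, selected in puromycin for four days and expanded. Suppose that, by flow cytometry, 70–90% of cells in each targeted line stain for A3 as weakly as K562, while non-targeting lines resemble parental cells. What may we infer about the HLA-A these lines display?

K562 displays essentially no HLA-A, so cells staining at that level have lost detectable surface A3. The non-targeting lines show that transduction, Cas9 expression and selection do not cause this loss, and agreement among four guides points to disruption of the intended gene. The remaining 10–30% probably escaped editing or carry changes that preserve expression.

Might the guides also have cut the similar A*02:01 allele? That would require Cas9 to act without a functional PAM or despite several mismatches concentrated where it tolerates them least, which is unlikely to happen at an appreciable rate. A*02:01 also lies on the other copy of chromosome 6, so even a large deletion at the intended site would spare it. Its retention is inferred from the design, and an A2 stain during sorting would show it directly.

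Each targeted line is thus a mixture in which roughly 70–90% of cells lack surface A3 and should display A2 as their only HLA-A, while the remainder display both.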